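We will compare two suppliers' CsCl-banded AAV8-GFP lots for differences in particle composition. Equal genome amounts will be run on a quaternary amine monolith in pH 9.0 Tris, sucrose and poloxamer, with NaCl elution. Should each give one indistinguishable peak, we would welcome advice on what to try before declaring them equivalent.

Your comparison depends on retention alone, and a single coordinate undercounts species whenever their properties coincide. On native gels, for instance, EGFP-tagged SOD1 runs so close to the untagged mouse enzyme that their activities are read together.

Each of your peaks could likewise conceal full capsids with an externalized VP1 N-terminus. These pass through CsCl purification, show little extra deamidation and may be less potent. Lots containing different proportions could wrongly be called equivalent.

Try magnesium next, because it sets the selectivity for these AAV8 particles. Without it they largely coelute with normal capsids, but with 10 mM MgCl₂ they emerge as a late peak. Use that concentration in both buffers, as 2 mM is unverified. Compare the late peak's share between lots, and check its identity on intact particles with an antibody to the VP1-unique region.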